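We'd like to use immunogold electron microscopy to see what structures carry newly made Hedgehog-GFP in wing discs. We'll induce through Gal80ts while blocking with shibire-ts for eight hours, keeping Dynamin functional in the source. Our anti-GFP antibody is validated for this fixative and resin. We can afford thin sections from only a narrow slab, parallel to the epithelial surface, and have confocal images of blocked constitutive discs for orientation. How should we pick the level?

Losing the epitope during embedding is the usual concern, but your antibody has already been validated under these conditions.

The greater risk lies in making an irreversible cut using a guide that had much longer to accumulate its signal. When disposal is halted after prolonged production, the most conspicuous deposit may consist of old material, or arise only at high abundance. A specimen holding just a few hours' output may have no deposit there at all.

Your orientation images come from discs that contained a gradient before the block, and they will point you to the basal membranes. Trim to that level and you would discard much of the new Hedgehog. Sparse gold might then look like poor labelling, or a few basal structures might be taken as typical.

Hedgehog's position under a block does depend on when expression began, although the reason hasn't been established. The basal accumulation of constitutive discs is missing when induction and the block coincide. Instead there are puncta with an apical bias, and some along basolateral surfaces. That bias is qualitative, so I can't give you a depth in micrometres.

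Get the depth from siblings given your exact shift from 18°C to 32°C. Take confocal stacks through the full thickness and lumen at roughly 0.5 µm steps, with uninduced discs to define background. Use XZ projections to select the slab, which will probably be apical or subapical, and avoid mistaking expressing peripodial cells for your target. Then trim to include the first 8 µm of receiving tissue beside the source, where most puncta lie at eight hours.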